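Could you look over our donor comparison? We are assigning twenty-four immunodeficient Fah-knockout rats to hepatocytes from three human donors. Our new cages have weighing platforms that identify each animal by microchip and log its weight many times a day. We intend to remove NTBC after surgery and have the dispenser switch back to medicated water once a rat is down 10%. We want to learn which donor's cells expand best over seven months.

A ranking from that setup could mostly reflect which rats happened to survive. In these animals, severe liver injury can develop without a matching fall in weight, and complete withdrawal typically kills in about ten days. Weighing more often cannot make weight a dependable signal. Program the dispenser by date.

1. **Check the regimen in your colony.** The settings below rest on limited evidence, and the contribution of timing has not been separated from those of dose and pretreatment. In small untransplanted groups, find a concentration that causes substantial injury while prolonging survival. Then choose the longest phase tolerated repeatedly, judging by survival, ALT, AST and fibrosis. Use Ki67 staining to confirm that cycling makes host hepatocytes divide and that retrorsine suppresses this.
2. **Prepare all donor groups alike.** Maintain them on 5 mg/L NTBC. On day −14, give retrorsine at 30 mg/kg intraperitoneally so that host cells cannot compete by proliferating.
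3. **Start the program on day −7.** Supply 0.2 mg/L for seven days, then 5 mg/L for four, and loop until the study ends. The recovery days are essential, because the low concentration alone is typically fatal in about three weeks.
4. **Transplant on day 0.** Give each rat 2.5 million hepatocytes through the portal vein, balancing donors across surgery sessions.
5. **Use the platforms as safety alarms.** Weight loss or clinical signs can prompt early rescue or a humane endpoint. A steady weight must never delay the switch to 5 mg/L. If low phases stretch to nine days, expect to lose about half the animals.
6. **Compare the grafts.** Follow serum human albumin, then measure the human-marker-positive fraction of whole sections from three lobes. Report deaths and early rescues by donor. An occasional graft stalls, so do not reject a donor because of one poor recipient.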